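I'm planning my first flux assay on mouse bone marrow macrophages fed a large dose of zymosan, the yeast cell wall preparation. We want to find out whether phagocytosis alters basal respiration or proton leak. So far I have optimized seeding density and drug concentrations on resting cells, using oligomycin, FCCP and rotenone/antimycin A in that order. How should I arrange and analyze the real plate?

**Best answer:** Each oxygen consumption rate the instrument reports is the sum of mitochondrial respiration and everything else using oxygen in the well. The software separates them by treating whatever remains after rotenone/antimycin A as a background that held steady throughout the run.

In macrophages heavily infected with mycobacteria, giving FCCP and then those inhibitors can raise the remainder, even above the starting rate. Basal respiration and leak then come out too low or negative. An oxidative burst is the suspected cause, but the evidence is thin and may not extend to zymosan, so make your first plate a pilot.

1. Divide both resting and zymosan-fed cells into two groups of six or more wells on that plate.
2. Record a baseline. Give one group your three planned injections. Give the other oligomycin, vehicle and rotenone/antimycin A at the same times.
3. Look at the raw traces, then normalize to cell number. The groups should overlap until the second injection.
4. Compare their endpoints. This is the deciding step. If they agree, use the ordinary calculation. If the FCCP group ends higher, continue below, even if the software's results are positive.
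5. For each condition separately, average the post-inhibitor minima of the vehicle wells, and call this NM.
6. Calculate basal respiration as the last baseline rate minus NM, and leak as the oligomycin minimum minus NM. Check that leak is between zero and basal respiration.

ATP-linked respiration, which is baseline minus the oligomycin minimum, needs no adjustment. If you also want maximal respiration, nobody can tell from these traces what the background was during the FCCP peak. Calculate it once with the well's own final minimum and once with NM, and say whether your conclusion depends on the choice. Be cautious with spare capacity too, since the rise from baseline to peak could include burst oxygen use.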